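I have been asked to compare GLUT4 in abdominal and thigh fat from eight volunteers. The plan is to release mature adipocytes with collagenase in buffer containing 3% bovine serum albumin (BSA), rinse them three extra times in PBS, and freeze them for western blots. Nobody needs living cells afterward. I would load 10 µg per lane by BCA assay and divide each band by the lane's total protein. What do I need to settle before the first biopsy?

Ordinarily I would trust the rinses and the BCA reading, but albumin can stay with human adipocytes through all three rinses, and the assay counts it as sample. I would then load less than 10 µg of cellular protein. The lane stain counts albumin too, so normalized GLUT4 would read low even in a lane that looked fine.

Some antibody pairs also give a false band near 60 kDa, probably by sticking to albumin. That is uncomfortably close to GLUT4 at about 54 kDa.

Since these cells are only for lysis, I can drop BSA from the very first buffer. I'll digest for 45–60 minutes at 37°C in Krebs-Ringer-phosphate, pH 7.4, with 0.05% collagenase I, 5 mM glucose and 50 µg/mL gentamicin. Then I'll filter at 250 µm and wash three times in DPBS with the same glucose and gentamicin.

Yield seems to hold up, but the evidence is slim. I'll make both buffers without BSA and check recovery and cell integrity on the first preparation before committing the other biopsies.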